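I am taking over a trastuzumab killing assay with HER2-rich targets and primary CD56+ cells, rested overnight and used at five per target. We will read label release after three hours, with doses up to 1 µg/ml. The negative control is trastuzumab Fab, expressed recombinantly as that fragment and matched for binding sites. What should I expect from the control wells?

People will ask about growth inhibition through HER2, but three hours is too short for that to affect release. I am more interested in using a disabled reagent as zero, since high doses and sensitive responders can magnify a small remainder. The nominally blind mutant of the light sensor AsLOV2 still responds to hours of blue light.

Deglycosylated trastuzumab has that weakness. Although about 200-fold less potent, it gives roughly 40% of parental lysis with these effectors at my top dose, possibly through weak Fc contacts or glycosylated contamination. Either explanation requires some Fc in the well. My Fab has none, and because it was never cut from whole antibody, there is no undigested parent to carry over.

I expect the control wells to show only natural killing across the range. I will run the assay as planned, and read the parent's excess over them as antibody-dependent lysis.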